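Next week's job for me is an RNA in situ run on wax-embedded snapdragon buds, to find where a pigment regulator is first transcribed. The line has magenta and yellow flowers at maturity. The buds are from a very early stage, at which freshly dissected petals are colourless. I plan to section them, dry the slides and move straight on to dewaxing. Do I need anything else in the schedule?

Snapdragon petal colour can survive into wax sections and then disappear during dewaxing and hybridization, going by the scant evidence available. That would matter if I were comparing expression with pigment in older, coloured petals. I would then photograph the sections in wax first.

These petals, though, had no colour even when fresh. There was no pattern for the blocks to retain, so dewaxing cannot erase one, and a pigment photograph would add nothing. I'll keep the schedule as written and describe the signal by its position in the bud.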